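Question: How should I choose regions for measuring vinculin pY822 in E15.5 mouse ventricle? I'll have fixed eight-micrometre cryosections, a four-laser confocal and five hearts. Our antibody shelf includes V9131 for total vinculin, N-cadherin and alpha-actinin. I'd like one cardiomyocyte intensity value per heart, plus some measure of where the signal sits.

Best answer: Be wary of letting a single marker define everything eligible for counting, because variants that don't display it get excluded unseen. Screening Listeria for one lineage gene loses true members of a clone that lack the gene. A V9131 mask would be that screen, and would make your intensities too low while pushing the apparent location towards adhesions.

Developing mouse heart keeps most pY822 in cytoplasmic puncta invisible to V9131 and V4505, possibly because the protein changes shape. So draw whole-cardiomyocyte regions from alpha-actinin, subtract background and threshold against negative controls, ideally non-phosphorylatable Y822F tissue. For location, define junctions with N-cadherin and divide mean junctional phospho-intensity by mean cytoplasmic intensity.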